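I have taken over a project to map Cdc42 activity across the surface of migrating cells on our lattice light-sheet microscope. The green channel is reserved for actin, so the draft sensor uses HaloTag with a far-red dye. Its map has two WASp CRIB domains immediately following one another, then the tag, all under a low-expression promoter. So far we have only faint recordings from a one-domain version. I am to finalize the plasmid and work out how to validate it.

Doubling the domain and turning down expression is the standard move, but with WASp CRIB it can put the sensor on the plasma membrane before anything has happened. A weak promoter does not cure this, and I have no reason to think HaloTag will. I could end up mapping resting sensor and calling it activity. Amplified phosphoinositide binding is a plausible but untested cause. The prelocalization itself is known qualitatively from one construct in HeLa cells, so our tag and cells need their own check.

1. I will build one CRIB fused to dimericTomato and a sandwich with a red fluorescent protein between two CRIBs. These formats partly prevent prelocalization and relocate better than a single domain, which stays as my reference. I can also try HaloTag in the middle, treating it as unproven.

2. I will image every design in unstimulated cells alongside free fluorescent protein and eliminate those with a pronounced rim. This decision matters most.

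3. I will recruit the ITSN1 catalytic region to the membrane with rapamycin and film for about five minutes. I need low expressers because excess unbound sensor masks movement.

4. I will compute cytosolic depletion from background-corrected values as 100 × (1 − after/before). My rough expectations are 15% for one domain, 20% for the sandwich and 30% for the dimer, so the cytosol should stay fairly bright.

5. I will require an increase in the membrane-to-cytosol ratio and use a membrane marker to exclude shape changes, especially in moving cells.

6. I will recruit Rac and Rho activators instead, then test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the sensor stays out of the nucleus.

The dimer is my leading candidate, although it can bind overexpressed active Rac1. If separating Cdc42 from Rac proves essential, I will use an N-WASP CRIB sandwich. I cannot assume that either distinguishes Cdc42's closest relatives, and any change of linker, tag or cell type means rechecking baseline and response.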